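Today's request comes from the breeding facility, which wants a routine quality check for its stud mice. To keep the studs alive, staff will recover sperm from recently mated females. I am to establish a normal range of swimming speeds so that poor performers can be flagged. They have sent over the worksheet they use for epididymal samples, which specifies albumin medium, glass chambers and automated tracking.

That worksheet could get a good stud retired for having sticky sperm. Albumin keeps nearly all epididymal cells free, but most freshly ejaculated ones still anchor headfirst to glass and wag in place, dragging down the speed reading. Before setting any range, I must find a nonadhesive chamber. Thin agarose on both faces is a candidate, to be checked against plain glass using fresh uterine samples, since epididymal cells would pass either way. I'll accept it if tails beat normally and no more than about one motile cell in ten attaches.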